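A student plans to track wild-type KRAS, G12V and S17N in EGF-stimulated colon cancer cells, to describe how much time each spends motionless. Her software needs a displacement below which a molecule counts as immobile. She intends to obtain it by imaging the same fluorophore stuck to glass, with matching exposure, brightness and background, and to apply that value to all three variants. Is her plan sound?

1. The cutoff comes from dye fixed to glass, so what does it measure?

It measures the microscope's noise. The dye is stationary, and its apparent steps show how far a motionless molecule can seem to move under these imaging conditions.

2. When would S17N be a reason for concern?

It would matter if its trapping were taken to represent inactive KRAS. After EGF stimulation of SW48 cells, this dominant negative pauses more than wild-type or oncogenic protein, which sets an activation baseline too high. The finding varies with the laboratory, so someone wanting that baseline should first compare it with wild-type and an active mutant, before and after stimulation.

3. Does including S17N require her to change the calibration?

No. S17N is only one of the samples being measured, and her cutoff assumes nothing about any variant's activity. If it often stops, she will correctly record that it often stops. She should set the cutoff on glass and apply it unchanged to all three variants.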